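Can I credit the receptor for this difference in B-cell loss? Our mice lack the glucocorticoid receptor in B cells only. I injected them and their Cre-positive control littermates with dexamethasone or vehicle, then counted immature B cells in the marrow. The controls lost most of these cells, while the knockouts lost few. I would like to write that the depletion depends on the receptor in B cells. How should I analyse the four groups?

Most people would compare each genotype with its own vehicle group, and that is right here. Calculate depletion as 1 − (treated count / mean vehicle count), then report the genotype difference with a confidence interval.

That comparison can mislead when an agent must first form complexes with the animal's IgG, since a knockout may carry different antibodies. Both strains then need the same IgG before dosing. But you gave dexamethasone, which enters cells and binds its receptor without any antibody. Your four groups suffice, and a clear difference supports your conclusion.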